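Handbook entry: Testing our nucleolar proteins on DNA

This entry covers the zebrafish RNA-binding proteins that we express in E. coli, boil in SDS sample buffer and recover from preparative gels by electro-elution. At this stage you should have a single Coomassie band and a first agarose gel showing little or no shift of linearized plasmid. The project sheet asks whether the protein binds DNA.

1. Withhold a negative verdict, because bacterial RNA can survive this purification and conceal DNA binding.
2. Incubate protein with RNases A and T1 (0.5 and 20 units per 500 ng) for 30 minutes at 37°C, then titrate it beside mock-treated protein. This comparison reveals masking.
3. Confirm solubility and RNA removal, since either failure can weaken shifts. If necessary, try anion exchange or on-column urea washes with refolding.
4. Run RNase with DNA, and both protein portions without probe, because the enzyme or host DNA can produce misleading bands.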